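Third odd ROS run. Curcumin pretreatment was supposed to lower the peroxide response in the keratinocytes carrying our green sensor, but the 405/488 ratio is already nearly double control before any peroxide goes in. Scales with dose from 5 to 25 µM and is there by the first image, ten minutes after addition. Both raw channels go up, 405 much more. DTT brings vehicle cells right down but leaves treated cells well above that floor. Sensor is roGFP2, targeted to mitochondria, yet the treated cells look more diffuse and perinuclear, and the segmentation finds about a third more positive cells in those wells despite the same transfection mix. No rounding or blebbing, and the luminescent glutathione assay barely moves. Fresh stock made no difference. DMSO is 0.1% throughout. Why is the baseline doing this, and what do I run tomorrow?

You are most likely imaging curcumin itself. It enters cells within minutes, accumulates in perinuclear membranes and fluoresces green, with much stronger excitation at 405 than at 488 nm. That explains the dose dependence, the DTT-resistant signal and the extra positives, which are probably untransfected cells. True roGFP2 oxidation would raise the 405 signal while lowering 488.

Tomorrow, image untransfected and sensor cells side by side with 0, 5, 10 and 25 µM curcumin, using identical settings. Take frames before addition, at ten minutes and after your usual peroxide challenge. Finish separate wells with 1 mM peroxide or 5 to 10 mM DTT to define the range. If untransfected cells show the same perinuclear glow, with enough intensity to explain the excess, you have your answer.

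Include a washout arm, with three washes in medium containing serum or BSA and images at 15, 30 and 60 minutes. If untransfected cells return to background, you can pretreat, wash and then challenge, although this only tests protection that outlasts the compound.

If a little signal remains, subtract the mean of matched untransfected cells from each channel before taking the ratio, and select sensor cells from the pre-addition image. Match time points and exposure too, because curcumin bleaches and degrades quickly. The correction is credible only if DTT brings treated and vehicle cells to the same floor. Keep illumination low, since curcumin can also generate ROS under blue light.

If the background rivals the sensor, switch to a redox western for roGFP2 or mitochondrial peroxiredoxin 3, blocking thiols with NEM before lysis and running non-reducing gels. Avoid DCF, which has the same spectral overlap, and don't count the three existing runs as evidence of oxidation.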